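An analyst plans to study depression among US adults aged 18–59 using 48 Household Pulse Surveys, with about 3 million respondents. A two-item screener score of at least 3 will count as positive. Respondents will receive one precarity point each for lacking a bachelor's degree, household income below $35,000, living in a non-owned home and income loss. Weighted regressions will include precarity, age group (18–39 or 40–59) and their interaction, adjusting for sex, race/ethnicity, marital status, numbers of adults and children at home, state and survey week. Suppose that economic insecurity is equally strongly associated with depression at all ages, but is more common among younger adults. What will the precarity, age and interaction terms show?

The key detail is that younger adults are assumed to experience more insecurity while being no more sensitive to it. An interaction tests whether each additional precarity point has a different association with depression in the two age groups. It does not test whether one group has more points.

Could the uneven distribution create an interaction anyway? It could if the relationship were strongly curved and fitted as a straight line, because the groups would occupy different parts of the curve. However, the score has only five levels, and both groups will be well represented across them in a sample this large. Nothing in the scenario implies such curvature, and entering the score as categories would accommodate it. Taking the score as the measure of insecurity, and equal strength to mean equal on the model's scale, the expected results are straightforward.

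The precarity term will be positive and precisely estimated. It gives the increase per point in the reference age group, expressed as log odds of screening positive if the model is logistic.

The interaction will be close to zero, or an odds ratio close to 1, so the two groups will have essentially parallel slopes. With about 3 million respondents, a trivial departure could reach statistical significance, so its size matters more than its p-value.

The age term will give the adjusted difference between groups at zero precarity, which with parallel slopes also applies at every other score. Any excess among younger adults will be smaller than in a model omitting precarity. It will approach zero if insecurity accounts for the whole adjusted gap, and persist if other age-related factors contribute.

Greater insecurity can therefore help explain more depression among younger adults even with a null interaction. That contribution appears in their higher precarity scores and in the narrowing of the predicted age gap once those scores are equalised.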